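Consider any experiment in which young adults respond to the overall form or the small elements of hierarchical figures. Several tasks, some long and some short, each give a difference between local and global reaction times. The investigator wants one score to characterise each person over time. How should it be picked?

Taking the highest split-half rewards anything both halves share, even if it vanishes tomorrow. Let independent lasting, session-specific and trial-noise variances be T, S and E. Halving the trials roughly doubles E, giving:

Split-half = (T + S) / (T + S + 2E)

Retest = T / (T + S + E)

Either can therefore be larger. Indeed, blocked Navon reaction-time bias retests below its split-half, near 0.4 after a week, while single-match Kimchi-Palmer bias retests above its own, near 0.7. Correlate each full score across two sessions, and pick one that retests near 0.7.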